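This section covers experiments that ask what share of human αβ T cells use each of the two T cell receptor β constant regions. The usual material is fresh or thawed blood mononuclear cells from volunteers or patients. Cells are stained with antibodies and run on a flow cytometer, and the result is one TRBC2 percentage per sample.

1. **Choose the anti-TRBC2 clone by its separation.** Clones are not interchangeable. With indirect staining, SAM.2 can miss a third of the positives in some donors, whereas JX1.1 can separate them clearly. Laboratories report mixed results, so test yours.
2. **Co-stain with directly conjugated anti-TRBC1 (JOVI.1), CD3, TCRγδ and a viability dye.** Missed cells then appear as double negatives. Fluorescence-minus-one controls cannot reveal them.
3. **Gate live, single CD3+TCRγδ− lymphocytes**, because γδ cells carry neither chain.
4. **Validate on several healthy donors.** Require two distinct clusters, at most about 3% double negatives, and TRBC2+ and TRBC1-negative percentages within a few points.
5. **Report 100 × TRBC2+ cells / all αβ T cells.** Dividing by summed single positives cannot rescue a weak stain, because the numerator remains short.
6. **Reserve inference for healthy, resting cells with two clean TRBC1 peaks.** Without a validated TRBC2 stain, report their TRBC1-negative percentage as inferred TRBC2. Patients need dual staining, since tumors may lack both chains and TRBC1 alone can show spurious dim subsets even without cancer.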